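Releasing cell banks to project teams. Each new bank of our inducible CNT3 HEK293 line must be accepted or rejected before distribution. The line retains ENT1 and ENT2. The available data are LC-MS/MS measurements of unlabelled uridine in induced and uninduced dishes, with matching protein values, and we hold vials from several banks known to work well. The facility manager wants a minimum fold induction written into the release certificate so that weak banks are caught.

Settle the inhibitor before setting the limit. Dipyridamole seems the natural choice because it blocks both ENTs, but it can raise the uridine control enough to halve the ratio, making a sound bank look weak.

1. Plate a known-good bank on polyornithine-coated 60 mm dishes. Assign induced and uninduced triplicates to no inhibitor, 50 nM NBMPR and 5 µM dipyridamole. Give each condition substrate-free blanks, because mass spectrometry also detects the cells' own uridine.
2. Make buffer with 125 mM NaCl, 25 mM HEPES-NaOH (pH 7.4), 5.6 mM glucose, 4.8 mM KCl, and 1.2 mM each of KH₂PO₄, CaCl₂ and MgSO₄. Equilibrate dishes in 4 mL for at least 20 minutes at 37 °C so that all start alike.
3. Incubate for 10 minutes in 2 mL of warm buffer containing 10 µM uridine and the assigned inhibitor. Stop uptake with four 4 mL ice-cold washes, extract in 1 mL of methanol, and normalise to protein from parallel dishes.
4. Inspect the blanks. A rise with inhibitor suggests that endogenous uridine is being retained, although this mechanism is untested. Do not subtract them, as they can be half the control signal and subtraction makes ratios erratic.
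5. Select the condition with the highest induced/uninduced ratio. This step matters most, because the largest difference can accompany the worst ratio. Expect NBMPR to lead, with no inhibitor close behind, but trust your measurements, as the supporting evidence is limited to one cell system.
6. Run the known-good banks under that condition and set the limit from their spread. Put the substrate and inhibitor on the certificate, since the limit applies only to that pairing.
7. If teams need transport capacity, report clearance as (induced rate − uninduced rate)/substrate concentration, measured while uptake is linear.
8. Repeat the selection if the substrate changes. Gemcitabine has negligible blanks and can give its widest ratio with dipyridamole.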